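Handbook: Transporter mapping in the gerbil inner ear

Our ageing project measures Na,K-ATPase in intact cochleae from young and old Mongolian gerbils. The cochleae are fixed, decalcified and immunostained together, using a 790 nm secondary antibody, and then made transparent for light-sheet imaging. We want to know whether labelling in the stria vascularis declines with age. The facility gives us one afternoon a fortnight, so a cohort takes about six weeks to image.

1. **Clear one afternoon's samples at a time, and image within a week.** Stockpiling in dibenzyl ether (DBE) seems safe because many dyes survive. However, after one to two weeks, mouse stria develops nonspecific fluorescence at 647 and especially 790 nm. This can exceed real labelling and hide a decline. Neither shuffling the imaging order nor subtracting nearby background removes it.
2. **Refrigerate the remainder, dark, in PBS with azide.** This postpones DBE exposure, although the hold is untested.
3. **Begin three days ahead, to minimise waiting.** Give agarose-embedded samples an hour each in 20, 40, 60, 80 and 100% ethanol, then fresh 100% overnight. Continue with 2:1 dichloromethane:ethanol for three hours, dichloromethane twice for 15 minutes, and DBE for a day.
4. **Never rock the tubes,** because the organ of Corti can rupture.
5. **Substitute ethyl cinnamate directly after ethanol if bookings are unreliable.** It keeps background steady for several weeks but leaves more pigment, so confirm that the transporter remains detectable.
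6. **Track controls without primary antibody,** because these timings come from limited mouse observations. Rising strial signal sets your gerbil storage limit.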